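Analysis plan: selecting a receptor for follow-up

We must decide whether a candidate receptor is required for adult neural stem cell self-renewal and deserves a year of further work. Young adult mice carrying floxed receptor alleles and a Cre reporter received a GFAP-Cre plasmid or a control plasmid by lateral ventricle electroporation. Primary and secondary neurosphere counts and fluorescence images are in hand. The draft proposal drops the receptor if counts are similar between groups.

The decision will first depend on whether Cre reached any sphere-forming cells. Electroporation from the adult ventricle mainly targets the ependymal layer, even with a GFAP promoter. Essentially all spheres should therefore come from cells with an intact gene, giving similar counts whether or not stem cells need the receptor.

1. We will fix a size threshold before opening the images. Fluorescent clusters of 5-10 cells will be tallied separately because they do not self-renew.

2. We will calculate p as labeled full-sized spheres divided by all full-sized spheres in the Cre group. If none of N is labeled, we will report an approximate 95% upper bound of 3/N, which ignores variation between mice.

3. If p is near zero, we will classify the receptor as untested and retain it as a candidate.

4. We will then delete it using GFAP-CreERT2 and tamoxifen, piloting about three mice and noting that deeper astrocytes also recombine.

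5. After confirming deletion in labeled spheres, we will compare their passaging with that of labeled spheres from tamoxifen-treated controls with an intact gene. That comparison will guide the follow-up decision.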